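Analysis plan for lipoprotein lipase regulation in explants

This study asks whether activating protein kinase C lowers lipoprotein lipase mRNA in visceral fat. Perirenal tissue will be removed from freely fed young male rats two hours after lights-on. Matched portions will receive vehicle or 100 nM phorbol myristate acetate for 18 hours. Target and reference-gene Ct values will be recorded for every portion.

Collection early in the light phase is a concern when the stimulus is angiotensin II, whose inhibitory signal needs phospholipase C β4, a protein that is low around lights-on despite feeding. Phorbol myristate acetate acts downstream of that protein, so this concern gives no reason to reschedule.

We will therefore use the standard analysis. Each portion's ΔCt will be target minus reference Ct, and each donor's ΔΔCt will be treated minus vehicle ΔCt. We will test mean ΔΔCt against zero, counting rats as replicates, and express the effect as 2^(−ΔΔCt).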